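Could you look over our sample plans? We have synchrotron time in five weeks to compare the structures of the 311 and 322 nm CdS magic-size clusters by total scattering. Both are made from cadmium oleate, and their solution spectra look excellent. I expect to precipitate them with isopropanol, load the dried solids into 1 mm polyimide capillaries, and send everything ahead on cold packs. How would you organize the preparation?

Switch to phenylacetate at the precursor stage, and give the two isomers separate temperature arrangements. Excellent oleate solutions can still yield powders containing regular quantum dots, because the workup can produce them. Your pair distribution functions would then exaggerate size and order. Not every lab finds the same behavior, so use the coming weeks to confirm it.

First, make the cadmium salt with phenylacetic acid. Take the oleate recipe as your opening attempt: cadmium and elemental sulfur at 4:1, with sulfur at 30 mmol/kg in octadecene, heated under nitrogen at 180 °C for 20 minutes. Tune it to the new salt's solubility and reactivity, and stop short of dot nucleation.

Next, incubate two portions until their peaks stop rising. The oleate guide is roughly 20 hours at 4 °C for 311 nm, or 60 °C for 322 nm.

Then develop the workup on a small scale. Compare three volumes of isopropanol per volume of toluene with an aprotic antisolvent, since alcohol may push you toward 311 nm. Take spectra of the crude, each washed fraction and the dried solid. The peak should hold its position and roughly 10 nm width, with nothing appearing to the red. Choose the minimum washing that clears free ligand.

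Before traveling, find out how fast your samples interconvert. Half-lives in dispersion at 15 °C run from about half an hour to two days. Powders also switch, toward 311 nm at 15 °C and toward 322 nm at 50 °C, so reserve the cold packs for the 311 nm sample. Dry the final batches rapidly under vacuum, as late as possible, and hold each at a tested temperature from drying through exposure.

Finally, remeasure absorption after the scans. Expect shared peaks near 2.46 and 4.15 Å, with differences at 5–17 Å, including an 8 Å feature that splits only for 322 nm. Sharp structure beyond 10–20 Å points to dots.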